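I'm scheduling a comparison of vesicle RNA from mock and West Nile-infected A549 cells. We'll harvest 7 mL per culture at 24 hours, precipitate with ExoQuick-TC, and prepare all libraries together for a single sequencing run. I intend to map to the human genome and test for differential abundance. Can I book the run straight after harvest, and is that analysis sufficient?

Batch effects are the usual concern, but your single preparation and run take care of those.

What troubles me is that recovery in a fraction is your whole evidence of location. Fractions often contain a second carrier, whose load gets booked to the first. Cell biologists overestimate free cytosolic protein this way, when small transport vesicles remain in their supernatant with cargo enclosed.

Your second carrier is the virion, present in infected samples only. Mapping to human discards its genome, but won't restore wasted reads or flag any host RNA that travelled with it. You could report that RNA as enriched in vesicles.

Leave time for a pilot based on virions being more heat-labile than vesicles. Put RNase A into clarified medium at 1 U/mL, without detergent, before an hour at 56°C. Spin at 3,000 × g for 15 minutes, precipitate the supernatant, and lyse the pellet directly in strong denaturant. Compare untreated, heat-only and fully treated aliquots by RT-PCR and plaque assay, because heat alone stops plaques yet leaves some viral RNA. Check vesicles and several host RNAs too, as evidence for cargo preservation is only qualitative. Book the run once fully treated pellets are negative in both viral assays, and give your mocks the identical treatment.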